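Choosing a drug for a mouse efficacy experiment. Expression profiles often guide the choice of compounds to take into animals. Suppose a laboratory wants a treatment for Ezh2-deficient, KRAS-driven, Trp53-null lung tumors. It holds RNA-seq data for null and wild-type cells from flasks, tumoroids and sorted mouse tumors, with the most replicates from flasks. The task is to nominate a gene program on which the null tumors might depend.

A quick ranking dominated by the flask samples would nominate a Hox program that the tumors do not express. The response to Ezh2 loss depends on how cells are grown. Null tumoroids preserve H3K27me3 at Hox and other master-regulator promoters, and Hox genes stay silent there, as they do in tumors. Other signatures can even reverse direction between formats.

The nomination should therefore begin with three separate genotype contrasts, after absolute counts have been inspected to identify unexpressed genes. Retain genes induced in both tumoroids and tumors at log fold change above 0.5 and FDR below 0.05. Then profile tumoroid H3K27me3 and require at least a twofold loss at each candidate. This favors lung-lineage genes such as Foxp2. Confirm that active EZH2 represses each candidate and that an inactive mutant does not.

Only then choose compounds, and test them in 3D cultures and grafts. Monolayers can miss a vulnerability such as BET inhibitor sensitivity. Match exposure times and media where possible, because the evidence comes from one model and does not isolate geometry as the cause.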